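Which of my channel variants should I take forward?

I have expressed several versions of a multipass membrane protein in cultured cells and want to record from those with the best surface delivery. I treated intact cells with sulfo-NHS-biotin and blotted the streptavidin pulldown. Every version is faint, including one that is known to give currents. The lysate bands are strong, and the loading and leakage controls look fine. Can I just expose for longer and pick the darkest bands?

Picking the darkest pulldown bands is standard, but it assumes the reagent can label your protein. If the outside lysines are inaccessible, it largely misses surface molecules while your controls still pass.

Examine a predicted structure of your exact construct, ignoring buried, membrane-adjacent and salt-bridged lysines. Keep the assay only if exposed ones remain, your variants leave them undisturbed, and a known surface version labels well above an ER-retained version. An ortholog cannot stand in for this test.

Failing that, fuse mCherry to each C terminus, coexpress EGFP-CAAX and take confocal sections with clear cell edges. Include both control versions, choose cells blind, and fix the acquisition and threshold rules. Per cell, divide the EGFP intensity in pixels where both channels pass threshold by all above-threshold EGFP intensity. Average this Manders coefficient across independent transfections.

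Confirm your favorites by blotting isolated plasma membranes, normalizing to Na/K-ATPase and checking the retained control and an ER marker. If both methods agree, disregard the faint pulldown. Fine ranking is unvalidated, and overlap cannot prove insertion.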